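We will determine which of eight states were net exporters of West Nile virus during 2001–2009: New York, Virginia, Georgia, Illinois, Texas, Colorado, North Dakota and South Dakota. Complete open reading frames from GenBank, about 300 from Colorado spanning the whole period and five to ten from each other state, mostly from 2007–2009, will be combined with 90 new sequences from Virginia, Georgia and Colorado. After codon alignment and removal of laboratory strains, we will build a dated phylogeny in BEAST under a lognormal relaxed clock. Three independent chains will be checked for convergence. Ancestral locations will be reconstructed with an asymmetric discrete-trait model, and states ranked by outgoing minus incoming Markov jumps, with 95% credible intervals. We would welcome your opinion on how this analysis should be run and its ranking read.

I start by imagining one viral lineage. It replicates in a mosquito, passes to a bird, perhaps crosses a state line, and overwinters somewhere. Its genome accumulates a few substitutions a year, enough to date its ancestry, but carries no record of location. I learn where it is only when someone samples it, possibly years after the journey I want to count.

Suppose it lives in Illinois in 2002 and sends descendants to Colorado. Those descendants are sequenced early and often, while the relatives that stayed home appear only in 2008. I then see an Illinois tip nested among older Colorado tips. The model will tend to place their ancestor in Colorado, turning an import into an export.

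Could that bias be small enough to tolerate? It would need reasonably comparable early coverage across states. Here Colorado supplies roughly 70% or more of the sequences and nearly all the early ones, and the 90 additions leave five states barely represented. Since the virus appeared in New York in 1999 and spread west, I can even expect the reconstruction to contradict known history. Converged chains and narrow credible intervals will not expose this, because both are conditional on the sampling.

I also wonder where the lineage went between samples. Any stay in an unsampled state gets credited to one of these eight, so even well-supported jumps need not be direct transfers.

I expect Colorado to rank as the leading exporter and most others as importers, largely as a sampling artefact, and I would not read that ranking biologically. I would add early sequences from other states, repeatedly subsample by state and year, and check whether shuffled tip locations also put Colorado first. A structured coalescent model is a useful cross-check, but cannot replace missing years. Without earlier sequences, I would restrict the question to balanced 2007–2009 data and report the 2001–2009 ranking as unresolved.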